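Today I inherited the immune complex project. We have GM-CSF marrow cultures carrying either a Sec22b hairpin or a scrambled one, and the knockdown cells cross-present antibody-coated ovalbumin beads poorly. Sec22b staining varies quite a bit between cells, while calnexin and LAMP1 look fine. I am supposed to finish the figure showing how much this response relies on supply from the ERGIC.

That variable staining is useful, because it gives me a range of Sec22b doses on one coverslip. I need it to examine storage endosomes, which the hairpin may have almost wiped out without disturbing calnexin or LAMP1. Losing their aminopeptidase, IRAP, is sufficient to rush phagosome maturation and reduce cross-presentation, so I could give ERGIC supply too much credit.

I'll co-stain Sec22b with IRAP and syntaxin 6, take unsaturated stacks of ten or more planes at fixed settings, and plot each marker's mean against Sec22b for every cell. Both falling with Sec22b would indicate depletion. Using GM130 to locate the Golgi, I'll also compare syntaxin 6 signal per area outside and inside it, in case the protein has merely moved.

Should I find depletion, I'll give a 20-minute bead pulse, chase for zero or 40 minutes, and assay isolated phagosomes for LAMP1, Rab7 and ovalbumin, with calnexin reporting delivery separately.

This concern rests on a single hairpin, so I want a rescue too. Normal IRAP and syntaxin 6 would let me set it aside.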